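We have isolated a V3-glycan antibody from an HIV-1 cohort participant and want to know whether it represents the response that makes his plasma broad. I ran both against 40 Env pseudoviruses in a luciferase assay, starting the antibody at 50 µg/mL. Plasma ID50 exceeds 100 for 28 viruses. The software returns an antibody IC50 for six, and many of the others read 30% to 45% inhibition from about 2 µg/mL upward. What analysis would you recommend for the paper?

Don't conclude from six IC50 values that you have the wrong antibody. Steady inhibition across a 25-fold concentration range suggests that it neutralizes only a fraction of each virus population. IC50 scores that as resistance however much antibody you add. I would proceed as follows.

First, refit with the upper plateau unconstrained. Use y = T/[1 + (m/c)^h], in which y is percent inhibition, T the plateau, m the midpoint, c the concentration and h the slope. Several plateaus near or below 50% justify moving the entire panel to IC20.

Second, calculate IC20 = m × [20/(T − 20)]^(1/h). This means 20% absolute inhibition, so beware of software that reports 20% of each curve's own maximum. A virus is sensitive when T exceeds 20 and inhibition reaches 20% by 50 µg/mL, with a dose response that repeats.

Third, validate the cutoff, which has little evidence behind it so far. Titrate an irrelevant antibody identically on all 40 viruses and require no IC20 values. Include weakly neutralizing antibodies, which should not become broad. If control noise passes 20%, lift the threshold above it. Agreement with plasma must play no part in that choice.

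Fourth, see how the sensitive viruses overlap with your 28 plasma positives, and compute Spearman's correlation of IC20 with ID50 across the panel. Give resistant viruses a shared least potent rank. Close overlap and a strong negative correlation support a common specificity despite poor IC50 coverage.

Fifth, test standard epitope mutants. Those that resist the antibody should also lose sensitivity to his plasma.

Finally, publish every virus's maximum inhibition, with breadth at IC20, IC50 and IC80. State that an antibody plateauing below 50% cannot by itself generate the plasma ID50. More potent members of its lineage may do so, but that remains a hypothesis until they are isolated. Make no claim of protection from IC20 breadth.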